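To learn what a gene does in developing sperm, researchers delete it on command in mice. If the gene is needed, cells lose the protein within days and then die. Later samples consist largely of cells that dodged deletion, making both the deletion and its consequences look slight.

To study fat export, researchers disable the protein dynamin in the gut of fly larvae. Trapped fat is obvious at six hours but much reduced by the next day, perhaps because absorption also stops. In each example, later events overwrite the initial result.

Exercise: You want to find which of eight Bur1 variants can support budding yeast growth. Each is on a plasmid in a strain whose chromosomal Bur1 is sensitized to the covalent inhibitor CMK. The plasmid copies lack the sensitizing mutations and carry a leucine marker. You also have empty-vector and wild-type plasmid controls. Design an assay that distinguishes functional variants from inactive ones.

Solution: The readout takes many generations to develop, so the perturbation must hold throughout. Otherwise the system drifts back towards normal and real differences narrow. Here, returning chromosomal Bur1 activity would mask a defect much as the undeleted cells do in the testis. After one dose in liquid, activity can start to return within a cell cycle, probably because new kinase outlasts the free inhibitor. An inactive variant could then appear functional.

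The animal experiments are rescued by collecting early, but growth cannot be scored in minutes. Use agar, on which CMK can suppress growth for days. Pour leucine-free plates containing 10 µM CMK or 0.1% DMSO, spot density-matched threefold dilutions, and photograph daily at 30°C until controls form colonies. Compare each variant with its own DMSO spots. Results are not consistent across labs, so check that the empty vector fails on your CMK plates while the wild-type plasmid grows. If follow-up requires liquid, measure substrate phosphorylation at 15 minutes, or try redosing every 20–30 minutes and verify inhibition by immunoblot.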